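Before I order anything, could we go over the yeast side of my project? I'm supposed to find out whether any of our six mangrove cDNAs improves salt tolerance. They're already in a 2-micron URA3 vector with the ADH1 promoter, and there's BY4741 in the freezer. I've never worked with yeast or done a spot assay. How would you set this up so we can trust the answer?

I'd compare all six against empty vector in BY4741, using three independent transformants each. Transform by lithium acetate/PEG and select on SC minus uracil with 2% glucose. ADH1 needs no induction.

Grow overnight in that medium, adjust to OD600 1.0, and make four tenfold dilutions. Spot 5 µL onto well-dried selective plates containing 0, 0.5, 0.75, 1.0 and 1.25 M NaCl, with empty vector on every plate. Incubate at 30 °C and photograph on days two to seven.

Trust a roughly tenfold advantage that appears on salt only and survives retransformation. Yeast HAL1 makes a useful positive control.

BY4741 is fairly salt tolerant, so if nothing shows, retest in a sensitive strain lacking the ENA sodium pumps, checking that it is ura3.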